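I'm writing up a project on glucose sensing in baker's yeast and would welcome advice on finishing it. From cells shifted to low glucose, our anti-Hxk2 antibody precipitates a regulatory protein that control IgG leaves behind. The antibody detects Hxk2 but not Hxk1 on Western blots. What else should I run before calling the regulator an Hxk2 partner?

Run the identical pulldown from an hxk2 deletion strain alongside wild type. Probe input, IgG and precipitate for the regulator, Hxk2 and Hxk1. An antibody that distinguishes denatured hexokinases can still capture folded Hxk1, which IgG cannot reveal.

If Hxk1 and the regulator remain in the deletion input but are absent from its precipitate, recovery depends on Hxk2. If both persist above IgG, the antibody cross-reacts, so leave the isoform unassigned. Compare Hxk1 between inputs, because deleting HXK2 can raise it and exaggerate cross-capture.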